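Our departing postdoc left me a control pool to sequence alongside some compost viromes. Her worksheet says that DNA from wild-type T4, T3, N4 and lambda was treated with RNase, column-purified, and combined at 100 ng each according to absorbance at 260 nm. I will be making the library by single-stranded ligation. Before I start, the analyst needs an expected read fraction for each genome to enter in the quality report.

Seeing T4 makes me check how the amounts were set. Its sugar-coated hydroxymethylcytosines seem to make Qubit read roughly three times too low. A pool balanced with that dye therefore holds extra T4, and a ligation library passes it along at about two to three and a half times the planned fraction.

This worksheet, however, says absorbance, and the stocks were cleaned first. No dye reading determined any volume, so there is no hidden surplus from that source. Tripling T4's mass would only introduce an error. Nor should I predict that it will vanish, since that is a hazard of multiple displacement amplification, which I am not using.

I will do the plain calculation of 100 ng over 400 ng and send the analyst 25% for each genome. Genome length does not enter into it, because reads follow mass.

These are approximate expectations. Absorbance is imperfect, and T4 may fall somewhat short through a remaining library penalty. I will make the library as planned and compare the mapped fractions with equal quarters.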